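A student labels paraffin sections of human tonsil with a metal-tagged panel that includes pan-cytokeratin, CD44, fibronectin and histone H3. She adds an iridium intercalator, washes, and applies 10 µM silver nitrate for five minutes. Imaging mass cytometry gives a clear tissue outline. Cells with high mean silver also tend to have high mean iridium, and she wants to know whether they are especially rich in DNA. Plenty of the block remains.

Question 1. What should she check before interpreting the bright cells?

She should look for precipitate, since silver nitrate after iridium can yield flakes containing both, even this dilute. She should overlay the channels, look for shared specks lacking histone H3, and calculate Pearson correlations between per-cell means. Real nuclear iridium should track H3. A clear outline does not exclude flakes.

Question 2. If she finds flakes, can she simply drop the silver channel?

No, their iridium would remain, inflating DNA signal and imitating nuclei. Nor can she rely on restaining with less silver or without chloride, because neither is a demonstrated remedy.

Question 3. How should she repeat the experiment?

She should prepare fresh sections with no silver. Antibody incubation is followed by two Tris-buffered saline washes, ten minutes of intercalator, another five-minute wash, a brief dip in doubly distilled water and overnight drying. For the outline, she maps the 0.5th to 99.5th percentile range of pan-cytokeratin, CD44 and fibronectin onto zero to one, clips, and averages those that stain well. This image and the nuclear channel guide segmentation.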